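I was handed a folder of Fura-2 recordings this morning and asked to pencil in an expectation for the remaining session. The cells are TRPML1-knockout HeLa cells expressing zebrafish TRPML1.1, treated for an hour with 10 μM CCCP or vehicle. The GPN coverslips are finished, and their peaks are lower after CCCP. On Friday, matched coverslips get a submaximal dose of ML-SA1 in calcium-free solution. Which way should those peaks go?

Agonist peaks arise when release outruns clearance, and release scales with channel number, open probability and driving force. With mammalian TRPML1, oxidants can raise open probability enough to enlarge the peak even as the store shrinks. These cells, though, carry zebrafish TRPML1.1 in a knockout background. That channel responds to ML-SA1 but not to oxidants, so I have no gating boost to allow for. The ordinary reading holds: less stored calcium should give a smaller response. I'll predict a decrease and compare baseline-subtracted peaks with vehicle as usual.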